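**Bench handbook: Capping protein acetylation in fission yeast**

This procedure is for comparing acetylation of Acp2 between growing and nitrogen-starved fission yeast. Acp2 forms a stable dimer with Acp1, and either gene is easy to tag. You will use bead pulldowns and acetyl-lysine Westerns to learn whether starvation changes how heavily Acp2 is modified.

Most people would start by tagging Acp2. However, C-terminal GFP or even triple-HA sharply weakens the acetyl-lysine signal of budding yeast Shs1. Whether Acp2 behaves similarly is unknown, but avoiding the risk is cheap.

1. **Fuse GFP to Acp1 only**, so that Acp2 stays native.
2. **Collect the dimer on anti-GFP beads**, since Acp1 carries Acp2 with it.
3. **Resolve the subunits beside an *acp2Δ* control** to identify the right band.
4. **Divide its blot intensity by its silver-stain intensity** to correct for recovery, and compare that value between conditions.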